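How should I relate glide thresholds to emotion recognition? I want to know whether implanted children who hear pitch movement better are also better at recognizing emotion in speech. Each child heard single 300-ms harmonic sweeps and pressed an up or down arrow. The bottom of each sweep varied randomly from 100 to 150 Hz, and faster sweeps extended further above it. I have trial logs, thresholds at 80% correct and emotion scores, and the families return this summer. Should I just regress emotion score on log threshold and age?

Check the thresholds first. Listeners answer up/down questions partly by overall pitch height. Roving makes height uninformative without stopping them from using it, and steep falls reach so high that they can get called "up". Your regression could therefore reflect reliance on height as much as glide sensitivity.

1. Plot accuracy against base frequency and rate, separately for rises and falls. Opposite slopes against base, or worsening accuracy for steep falls, reveal the problem. Pooling hides it, and a constant bias parameter cannot remove it.

2. Retest with an odd-one-out task. Draw one base per trial from 100–150 Hz and make every sweep span base to base × 2^(0.3 × rate). Play a random-direction reference, then a copy and a reversal in random order, with 300-ms gaps. Ask which of the last two differed from the first. Height now favors neither choice. Rove levels by only ±3 dB, since odd loudness attracts answers.

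3. Practice at 11 octaves/s until 16 of 20 answers are correct. After several failed blocks, try 21, and stop if that fails.

4. Shuffle rates doubling from 0.17 to 11 octaves/s, with ten trials per rate and direction, then shift the range to bracket each child's transition. Expect thresholds around 2.5 octaves/s, with wide variation. That guide rests on limited evidence.

5. Fit Weibull functions of log rate for each target direction, weighted by trial count. Use Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses.

6. Find where the fitted accuracies give d′ = z(P_rising) + z(P_falling) = 0.77, with z the inverse normal distribution function, and state this convention. It corresponds to about 65% correct. Your 80% may exceed some children's plateaus.

7. Regress emotion score on log threshold and age. Report children whose curves never cross as unmeasurable, and show their emotion scores too, since omitting them can distort the relationship.

This measures discrimination. If your hypothesis requires naming direction, refit your existing data using steps 5 and 6 and report the plots alongside.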